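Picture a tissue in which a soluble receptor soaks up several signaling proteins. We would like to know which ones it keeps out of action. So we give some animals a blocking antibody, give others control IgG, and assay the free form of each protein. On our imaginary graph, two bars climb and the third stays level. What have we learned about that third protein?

So far, we have learned very little. Perhaps hardly any was bound, or perhaps plenty was bound and still is. Antibodies can release ligands selectively, even when those ligands occupy overlapping sites. The evidence for this is narrow and comes from immobilized receptor, so you need to check your own reagents.

Coat a plate with receptor, block it, and let each protein bind in separate wells. The order matters most here. If the antibody goes in first, you learn only whether it prevents binding.

Now add antibody at concentrations around the tissue exposure, alongside isotype and ligand-only controls, holding ligand constant. Give it about six hours, wash, and detect the protein left behind, making sure the signal is clear and unsaturated. Subtract background, divide the antibody signal by the isotype signal, and take that from one. You have the fraction displaced.

If our third protein comes off, and its free-protein assay is sound, the level bar suggests a small pool or fast clearance. If it stays put, deplete the receptor or measure the complexes directly.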